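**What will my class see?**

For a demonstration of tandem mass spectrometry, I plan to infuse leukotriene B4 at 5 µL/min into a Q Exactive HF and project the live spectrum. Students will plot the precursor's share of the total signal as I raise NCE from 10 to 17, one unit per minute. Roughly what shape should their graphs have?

**Best answer**

Your whole sweep sits at one extreme of the adjustable range. Many devices have a dead zone there, in which turning the knob changes the display while the output stays put. An experiment confined to such a zone makes an important variable look irrelevant.

The students will quite likely draw a horizontal line, and decide that collision energy has little to do with fragmentation. Lipid mediators on the HF often give nearly the same spectrum at every setting below about 18. The instrument may be enforcing a minimum energy, but that is unproven.

Before class, record replicates at 10, 18 and 20. Keep some low steps if 10 and 18 differ, and explore higher if all three match. If change begins after 18, show 10 once, then 18, 20, 22, 24, 27, 32 and 40. Have the students fit and interpret only the part above the flat stretch.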